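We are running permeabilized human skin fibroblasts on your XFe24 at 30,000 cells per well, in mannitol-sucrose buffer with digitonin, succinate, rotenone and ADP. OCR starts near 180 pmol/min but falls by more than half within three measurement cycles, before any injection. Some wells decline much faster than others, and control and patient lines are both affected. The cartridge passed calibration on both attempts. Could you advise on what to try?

The likeliest cause is excess digitonin, which can damage mitochondria and lift fibroblasts off the plate. The uneven decline particularly suggests detachment, so inspect the wells before and after a short run.

- If cells are missing, lower the digitonin, coat with poly-D-lysine or Cell-Tak, wash gently and shorten mixing.
- If cells remain attached, test 10 µM cytochrome c. Recovery indicates outer membrane damage, so use less digitonin or switch to XF Plasma Membrane Permeabilizer, starting at 1 nM.
- If neither applies, check timing and buffer. Cells tolerate mannitol-sucrose poorly, so wash quickly, add the permeabilizer last and load immediately. Skip equilibration and use cycles of about 30 seconds mixing, 30 seconds waiting and 2 minutes measuring. Confirm 10 mM succinate, 4 mM ADP, 10 mM phosphate and 0.2% fatty acid-free BSA, at pH 7.2 after all additions.

For the next plate, use one control line and compare 5, 10, 15 and 25 µg/mL digitonin with your current dose, each with and without cytochrome c. Keep BSA constant, since it can shift the effective dose. Choose the lowest concentration that gives a high, steady rate with little cytochrome c response.

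If the decline persists, please send us the run file, including oxygen levels, along with your buffer recipe and well images.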